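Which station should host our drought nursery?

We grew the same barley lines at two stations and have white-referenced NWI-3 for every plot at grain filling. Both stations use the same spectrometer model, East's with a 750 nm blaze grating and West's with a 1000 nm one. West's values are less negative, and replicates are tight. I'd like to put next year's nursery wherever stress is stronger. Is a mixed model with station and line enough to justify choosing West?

Not yet, because your station term also contains any difference between the spectrometers. Different gratings can offset NWI-3 even after white referencing, possibly because stray light and leftover dark signal matter more at 970 nm, where silicon is insensitive. Since NWI-3 = (R970 − R880)/(R970 + R880), reading R970 just 2% high adds about 0.01 and makes barley look drier. Your replicates would stay just as tight. There isn't enough evidence to say which way your units differ, or by how much, so check directly.

1. Write down each unit's mirrors and processing settings alongside its grating.

2. Drive one unit to the other station and scan the same plots with both at once. Everything else depends on this. Use one panel and equal height, field of view and smoothing, and cover the wettest through the driest values in your data.

3. With East's unit as the standard, compute d = East reading − West reading for each plot, and plot it against the mean of the pair.

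4. If d has no trend, add its average to West's original data. If it does, fit a slope and intercept by Deming regression and convert West's data with those. Ordinary regression would assume one unit is error-free.

5. Try the correction on plots left out of the fit, preferably scanned another day. The differences should now scatter around zero.

6. Run your mixed model on the corrected values and carry the calibration uncertainty into the station contrast. The index favors West only if it remains drier by more than the combined uncertainty.

If you can't get the units together, report that station and instrument are confounded. Line rankings within each station and session remain usable, but centering by station removes the contrast you need. Choose the nursery using leaf water potential, backed by stomatal conductance or grain carbon isotope discrimination.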